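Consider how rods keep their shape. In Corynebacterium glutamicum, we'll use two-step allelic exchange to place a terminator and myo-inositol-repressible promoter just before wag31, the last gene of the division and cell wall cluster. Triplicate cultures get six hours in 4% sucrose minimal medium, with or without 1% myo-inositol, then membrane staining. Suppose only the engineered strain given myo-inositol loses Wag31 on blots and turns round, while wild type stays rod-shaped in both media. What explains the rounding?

Your induced culture differs from its comparators in two ways besides Wag31 level: it contains myo-inositol, and it carries an insertion. Myo-inositol is a carbon source and a precursor of envelope lipids in this organism, and 1% adds roughly 55 mM solute. To explain the result, though, it would have to round cells by itself, and wild type stays rod-shaped in the same medium. The engineered strain also keeps its shape without inositol, so the insertion and replacement promoter are tolerated.

Those comparisons would not cancel an effect that needs both the insertion and inositol, such as repression of a co-transcribed downstream gene. But wag31 is last in the cluster, and the upstream division and wall genes keep their own transcription, with the terminator preventing read-through into wag31. An important polar effect is therefore unlikely, particularly when the blot confirms loss of a protein whose function predicts this shape. Six hours also allows roughly three or four doublings, enough to dilute the protein and remodel the cells.

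The rounding is best explained by Wag31 depletion. Wag31, the DivIVA homologue, assembles at the poles and organises the peptidoglycan synthesis that elongates the cell. C. glutamicum has no MreB system to extend its side walls, so when Wag31 is lost, polar elongation fails while septal wall synthesis and division can continue, producing progressively rounder cells. You can conclude that Wag31 is required to maintain rod shape, with loss of polar growth as the likely mechanism.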